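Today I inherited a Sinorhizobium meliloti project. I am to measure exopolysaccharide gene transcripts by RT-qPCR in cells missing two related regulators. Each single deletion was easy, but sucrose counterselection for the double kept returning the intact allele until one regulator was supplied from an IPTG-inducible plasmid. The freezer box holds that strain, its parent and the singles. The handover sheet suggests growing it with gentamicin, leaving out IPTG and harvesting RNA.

What do those failed attempts actually tell me? They show that the double was hard to recover on sucrose, which a lopsided crossover or mild growth defect could explain. If I follow the sheet, promoter leak could make it resemble a single mutant, and gentamicin could move transcripts by itself.

So I'll try getting rid of the plasmid first. Keeping the frozen stock, I'll dilute three cultures 1:1,000 daily in plain rich medium, plate each passage, and replica plate for gentamicin sensitivity. The earliest sensitive clones get PCR for both deletions, the backbone and the inside of the supplied gene.

I need genomes from the parent, the plasmid carrier and the cured clones, since matching clones could all have inherited one construction accident. If another gene is damaged, I'll restore it, verify expression and see whether growth worsens, which would suggest suppression. I'll also disrupt it alone and check my transcripts.

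Then I can compare RNA and growth across plasmid-free strains without additives. Precedent is thin, so survival isn't assured. If only a control loses the plasmid, or my clones are very sick or need suppressors, I'll deplete and measure leftover protein.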